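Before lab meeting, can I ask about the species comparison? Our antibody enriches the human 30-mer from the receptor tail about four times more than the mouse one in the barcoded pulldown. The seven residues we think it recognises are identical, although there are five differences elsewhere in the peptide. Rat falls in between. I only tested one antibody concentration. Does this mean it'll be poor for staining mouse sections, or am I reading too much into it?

It could still stain mouse sections well, so I'd go ahead and try it. Fourfold less enrichment doesn't translate directly into affinity, and staining depends heavily on fixation, epitope access and receptor abundance.

Even if the gap holds across replicates after normalising to input, flanking changes can move enrichment this much in either direction without being antibody contacts. See whether the mouse peptide has a cysteine where the human one has none, since a lone cysteine tends to lower enrichment in this assay even far from the epitope. If so, try replacing it with serine. A flanking difference could also contribute a contact or change the peptide's shape. Check whether rat matches human at a position near your seven residues, as that would be a good one to swap. The peptides could also differ in how efficiently they're made, which barcode counts won't reveal. To narrow it down, repeat the pulldown with five or six threefold antibody dilutions. A mouse curve shifted towards higher concentrations suggests weaker binding, while the same midpoint with a lower plateau suggests less available peptide.

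The more useful experiment is to stain mouse tissue known to express the receptor at about 1, 3 and 10 µg/ml, alongside a human positive control and ideally knockout tissue. Permeabilise if the tail is intracellular, and use mouse-on-mouse blocking if it's a mouse antibody. If staining is weak, try overnight incubation at 4°C and, for paraffin sections, retrieval at both pH 6 and pH 9.

For lab meeting, I'd say that it recognises all three peptides, with lower mouse enrichment at the one concentration tested.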